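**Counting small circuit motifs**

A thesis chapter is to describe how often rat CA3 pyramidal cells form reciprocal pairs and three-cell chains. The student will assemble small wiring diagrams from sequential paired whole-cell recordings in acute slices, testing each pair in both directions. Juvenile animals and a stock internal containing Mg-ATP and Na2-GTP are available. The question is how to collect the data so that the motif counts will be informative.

Begin by preparing internal with no ATP and no GTP. In paired recordings from rat CA3 slices, the stock recipe leaves most connections between pyramidal cells undetected, yielding under 1% of pairs instead of about 4%. Motifs suffer especially badly, because a reciprocal pair or chain is lost whenever either of its two links is missed. Their absence would therefore say little about the wiring.

Check for rundown while testing each direction. Build the diagrams from nucleotide-free recordings, and present both the connection rate and the motif counts as minimum values.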